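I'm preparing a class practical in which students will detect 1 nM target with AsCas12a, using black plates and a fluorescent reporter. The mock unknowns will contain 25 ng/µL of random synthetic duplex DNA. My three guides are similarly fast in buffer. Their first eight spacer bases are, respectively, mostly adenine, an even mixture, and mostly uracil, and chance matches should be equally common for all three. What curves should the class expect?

Your unknowns add a great many potential takers for something whose amount stays fixed. Whenever that happens, the intended recipient can go short, and the response looks weak. A fungus that makes pigment in response to a nearby bacterium hardly colours when it grows densely, possibly because the inducing compound is spread over too many cells.

In your wells, the enzyme is the thing being shared. It pauses at background sites with a PAM and a matching seed, so all three curves should rise later than in buffer. Students could easily read the slowest as containing less target.

Competition alone doesn't tell you which will be slowest, and neither does counting sites. That depends on the composition of those eight seed bases, through mechanisms that remain unproven. Expect roughly a 1.5-fold delay for the purine-rich, low-GC seed, about twofold for the mixed one, and probably the worst, severalfold, for the uracil-rich one. Individual guides can break this order, so rehearse with triplicates with and without background. Subtract no-target controls and compare times to half plateau. If the class needs one quick guide, use the fastest in background, most likely the adenine-rich one.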